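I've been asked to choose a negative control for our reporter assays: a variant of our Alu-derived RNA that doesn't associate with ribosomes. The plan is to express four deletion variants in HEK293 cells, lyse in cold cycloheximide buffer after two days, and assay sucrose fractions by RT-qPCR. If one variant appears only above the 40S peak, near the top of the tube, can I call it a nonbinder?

I'd be inferring absence from material that has been diluted and separated for hours. Such handling pulls weak partners apart, leaving no sign that they ever met. It reminds me of proteins that enter mitochondria less well after precipitation and urea treatment, probably because their helper proteins have been stripped away.

Here the partner at risk is the ribosome. Even full-length RNA could run light, and I might pick a "negative" control that binds perfectly well in cells.

A token fixation wouldn't settle it, because this kind of RNA can need around 2% formaldehyde to stay aboard. I'll titrate on full-length RNA, using 0, 0.5, 1, 2 and 3% for 10 minutes at room temperature, then glycine. I'll open the cells by sonication, which fixed polysomes withstand. Broader peaks won't stop me: I'll go up until the share at 40S and heavier flattens or lysis starts failing, then compare variants with full-length RNA at the best workable dose.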